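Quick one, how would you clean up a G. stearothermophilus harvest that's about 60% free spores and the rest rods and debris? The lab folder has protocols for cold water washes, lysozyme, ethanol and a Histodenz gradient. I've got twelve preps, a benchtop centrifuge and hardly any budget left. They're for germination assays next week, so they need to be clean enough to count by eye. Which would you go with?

I'd go with cold water washes. They cost almost nothing, suit twelve preps and are the least likely to change germination. Start now, because the rods need several days to lyse.

1. Suspend each prep in 30 to 40 mL of cold sterile water and vortex well.
2. Spin at about 4,000 × g for 20 minutes. If you only have a microcentrifuge, spin small aliquots at 10,000 × g for 2 to 3 minutes.
3. Remove the supernatant and gently rinse off the loose upper layer of the pellet. That layer is mostly debris, and removing it does much of the cleaning. Check it under the microscope the first time so you don't discard your spores.
4. Wash three times on the first day, then once or twice daily for four or five days, keeping them at 4 °C in between.
5. Check by phase contrast on day three. You're aiming to finish with about 95% free, bright spores and few clumps. The odd rod won't affect counting, but dark spores will, so record those at time zero.

If rods persist, use lysozyme at about 0.1 mg/mL in Tris buffer, pH 8, for 30 to 60 minutes at 37 °C, then wash four times. Try one aliquot first and check that it stays bright and germinates like the water-washed material. If you're comparing the twelve preps, give them all the same final treatment.

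Histodenz is better for stubborn debris or dark spores, provided there's some on the shelf. Suspend the pellet in 0.2 mL of 20%, layer it over 1 mL of 50%, spin at about 14,000 × g for 10 to 15 minutes, and wash the spore pellet well. Twelve small gradients take about 7 g.

Skip the ethanol, which kills rods without removing them. Store the clean spores in water at 4 °C, and heat-activate only what you need on the day (100 °C for 30 minutes, then ice). If you do use ethanol, leave out the heating and check that an aliquot germinates. Ethanol alone can activate these spores, but following it with heat can almost abolish their response to sugars.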